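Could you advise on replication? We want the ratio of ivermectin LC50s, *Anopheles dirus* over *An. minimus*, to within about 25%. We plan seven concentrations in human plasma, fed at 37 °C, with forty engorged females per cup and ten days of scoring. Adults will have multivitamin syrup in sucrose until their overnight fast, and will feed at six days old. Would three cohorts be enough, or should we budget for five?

Before counting cohorts, look at the assumption that treating two species identically makes their comparison fair. An artificial condition cancels from a ratio only if it moves both responses by the same factor. Otherwise every replicate repeats the error, and untreated controls may give no hint of it.

You have two such conditions. At equal ivermectin concentrations, plasma is less lethal than whole blood to *An. dirus* and more lethal to *An. minimus*. Nobody knows why, but it pushes your numerator up and your denominator down. Vitamins continued until the fast can also raise the *An. dirus* LC50 by roughly 70%, with no shift apparent in *An. minimus*. Five cohorts would give you a tighter interval around an inflated ratio.

Feed fresh whole blood, since no shared correction can repair errors that run in opposite directions. Keep plasma for diluting the stock in amber glass, and add one part to 99 parts blood.

Offer 5% multivitamin syrup with 5% sucrose for just 48 hours after emergence, then 10% sucrose until a 16–20 hour fast on water. This avoids most of the inflation and appears to improve control survival, though the evidence for that benefit is thin.

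Then pilot both species under those conditions, including sucrose-only groups from the same cohorts to check that the LC50s hardly move. Estimate baseline mortality in each fit, and use the variation in the ratio between pilot cohorts to decide how many you need.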